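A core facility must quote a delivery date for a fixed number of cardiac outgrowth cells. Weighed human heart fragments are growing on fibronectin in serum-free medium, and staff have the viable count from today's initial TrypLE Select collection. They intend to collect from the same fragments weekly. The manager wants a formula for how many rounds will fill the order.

A cell is counted only if it emerges, stays attached and is recovered. As a simple model, round k yields

Y(k) = m × e(k) × a(k),

where m is tissue mass, e is the yield per milligram on a good surface, and a is the fraction of that yield which the actual surface supports.

Dividing the order by Y(1) assumes that both e and a stay constant. However, TrypLE probably removes fibronectin, which serum-free medium may not replenish. Thus a can collapse while e remains healthy, and extra rounds add little.

It follows that the surface needs restoring after each collection. Rinse out the enzyme, apply 10 µg/mL fibronectin in saline for 30 minutes at 37°C, and replace it with medium. Without this step, commit only to Y(1).

The mechanism is inferred, and a has no established value. Measure successive yields on mass-matched tissue from several donors, with and without recoating. Then find the smallest n for which Y(1) + … + Y(n) meets the order, allowing about a week per additional round.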